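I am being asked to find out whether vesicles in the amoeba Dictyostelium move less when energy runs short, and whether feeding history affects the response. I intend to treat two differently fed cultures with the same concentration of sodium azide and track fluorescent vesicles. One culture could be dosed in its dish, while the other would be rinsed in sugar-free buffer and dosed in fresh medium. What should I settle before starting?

I should settle how the azide goes in. In glucose-grown budding yeast, directly added 0.02% azide slows the GFA1 messenger RNA particle and POA1 chromosome locus about twice as much as dosing after a sugar-free wash. Amoebae need not behave alike, but if they do, I would mistake handling for feeding history. Slowing alone would not prove ATP-driven motion either. I will dose both cultures in their dishes, give each an azide-free control, compare 1 − K(treated)/K(control) using effective diffusion coefficients K, and report the delivery exactly.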